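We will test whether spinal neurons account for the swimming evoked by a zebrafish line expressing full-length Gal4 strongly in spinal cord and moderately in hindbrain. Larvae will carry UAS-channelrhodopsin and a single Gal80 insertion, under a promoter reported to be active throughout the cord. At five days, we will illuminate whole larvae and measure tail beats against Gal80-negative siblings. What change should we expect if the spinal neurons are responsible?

The prediction depends on an intervention reaching every member of a group, with only a published pattern as assurance. When some subtypes are missed, they preserve the group's activity and make it look dispensable. Developmental anatomists meet a related trap: modest tracer injections leave the earliest-born cortical neurons unmarked, and reasoning by exclusion puts them in the wrong category.

Here, complete repression should abolish the evoked swimming, but strongly driven spinal cells might escape and sustain it. You could see little change and mistakenly conclude that the hindbrain is responsible.

I can't say that this will happen in your fish. In flies, however, GAL80 can remove fewer cells than either its promoter's reputation or the native protein predicts. One Cry-GAL80 copy blocks DvPdf-GAL4 in two evening clock neurons but spares CRY-containing PDF neurons.

Please add imaging of a fluorescent UAS reporter at five days, in siblings with and without Gal80. Identify spinal cell types independently, and score axons as well as cell bodies. If any remain labelled, try a second Gal80 copy or one targeted to them, and image again before interpreting persistent swimming.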